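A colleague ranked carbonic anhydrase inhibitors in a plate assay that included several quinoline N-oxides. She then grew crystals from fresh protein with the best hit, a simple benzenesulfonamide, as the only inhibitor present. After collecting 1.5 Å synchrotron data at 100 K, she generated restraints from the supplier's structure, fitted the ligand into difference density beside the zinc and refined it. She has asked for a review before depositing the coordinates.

Deposit the supplied compound after normal validation. Taking its connectivity from the supplier's structure was appropriate for this crystal.

The quinoline N-oxides in the assay might give a reviewer pause. When one of those is in a crystal, its oxygen may relocate from the ring nitrogen to an adjacent carbon, apparently under irradiation. Stock analysis cannot reveal that change, so the oxygen must be placed from a map calculated without the ligand. Here, however, the N-oxides stayed in the assay plate. The crystal was grown from fresh protein and a benzenesulfonamide, which has no N-oxide group and cannot undergo that rearrangement.

The remaining work is routine. She should confirm that the original difference density covers the ligand, that the sulfonamide nitrogen coordinates zinc with reasonable geometry, and that the occupancy and B-factors make sense beside the surrounding residues. She should also inspect residual peaks and read the validation report. If those checks are satisfactory, the entry is ready, with no need for alternative isomer dictionaries or a comparison of early and late frames.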